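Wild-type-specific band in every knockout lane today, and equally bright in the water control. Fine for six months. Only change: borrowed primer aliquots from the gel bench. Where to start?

Start with the borrowed primers, which are very likely contaminated with PCR product from the gel bench. An equally bright band in the water means the template is in something shared by every reaction, so today's run says nothing against your knockouts.

Set those aliquots aside and make fresh dilutions from your own stocks, or reorder, using new water and filter tips away from the gel area. Run water controls with the fresh and borrowed primers side by side, adding the borrowed ones last, and include a wild type and a known knockout with the fresh set. If only the borrowed primers give a band in water, bin them, tell their owner and repeat the run.

If both water controls are positive, the contamination has probably reached your mix, water or pipettes. Replace all the open reagents together, which is quicker than testing each, and clean the bench, racks and pipette exteriors with fresh 10% bleach for ten minutes, followed by water. Ethanol won't destroy DNA. If the water comes up clean but the known knockout stays positive, re-extract any DNA you opened today.

Should the band survive all that, move a primer outside the old amplicon, keeping the wild-type-specific one, so the carried-over product can't amplify. Small primer aliquots that never visit the gel bench should prevent a repeat.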